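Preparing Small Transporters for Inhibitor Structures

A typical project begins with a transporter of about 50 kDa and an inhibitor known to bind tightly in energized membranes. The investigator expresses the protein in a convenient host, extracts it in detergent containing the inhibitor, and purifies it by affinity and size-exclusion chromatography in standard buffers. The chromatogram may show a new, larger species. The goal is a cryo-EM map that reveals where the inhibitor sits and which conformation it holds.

Such a sample is the product of three environments. The protein starts in a membrane, passes into a lysate crowded with host complexes, and ends in drug-free detergent. Binding kinetics measured in the first need not hold in the others. Even a reputedly irreversible inhibitor may fail to bind or may be lost, and an empty map cannot distinguish these fates. Yet the purified protein may bind it well, since a gradient can hasten binding without being required.

The essential step is therefore to dose after purification. Incubate with a tight, hydrophobic inhibitor at 100 µM, in molar excess, for two hours on ice. Such binding can outlast one drug-free sizing run and concentration. Weak ligands should instead be added last, at 1–10 mM for an hour on ice, and left in for freezing. These amounts are not established minima.

Judge early dosing separately, by comparing chromatograms of treated and untreated extracts. A shift is proof of neither a filled site nor an oligomer, because drug can promote association with a host complex. Examine the fraction for color and extra gel bands, and search mass spectrometry data against the host proteome.

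A homogeneous host complex may be worth retaining, as its mass helps align particles. When its formation depends on early drug, give two doses, the first to obtain the particle and the second to load it.

Prepare grids both with and without the late dose, and compare the pockets and conformations. For protein dosed only early, begin with an empty resting-state model and build no ligand beyond what the density supports. Finally, assess any partner by colocalization and co-immunoprecipitation, and consult partner-free structures for signs of distortion.

The support for this practice is limited and structural, and experience across laboratories is mixed. Some proteins retain drug throughout or recruit no partner. Confirm occupancy in your own sample before omitting the late dose.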